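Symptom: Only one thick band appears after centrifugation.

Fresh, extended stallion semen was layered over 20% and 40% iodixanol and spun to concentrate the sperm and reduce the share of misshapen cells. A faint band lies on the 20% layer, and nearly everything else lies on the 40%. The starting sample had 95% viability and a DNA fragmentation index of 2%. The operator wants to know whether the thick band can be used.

Rejecting this band as a failed separation would waste a good preparation. A single band on 40% is a problem when the ejaculate contains a substantial share of dead or DNA-fragmented sperm. Those cells stop at the same interface as healthy ones, and removing them requires loading the semen at 30% iodixanol between the other two layers.

This sample began at 95% viability and 2% fragmentation, so there is almost no such population to remove. One dominant band is the expected result, and another gradient would cost sperm for very little gain. Continue with the ordinary collection:

1. Draw off the upper fluid and the faint band, where light, malformed cells tend to stay.
2. Aspirate the thick band, taking as little cushion as possible.
3. Measure its volume and concentration, and divide their product by the number of sperm loaded to obtain recovery.
4. Resuspend in extender at the required concentration.
5. Make the routine checks of motility, viability and morphology, and use the preparation if it meets your normal criteria.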